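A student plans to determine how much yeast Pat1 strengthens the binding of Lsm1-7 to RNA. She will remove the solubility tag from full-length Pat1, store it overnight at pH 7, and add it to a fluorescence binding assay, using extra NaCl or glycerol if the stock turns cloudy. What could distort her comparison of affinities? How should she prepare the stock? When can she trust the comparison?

**What could distort it?** Pat1 condenses, leaving less in solution than she assumes. Its condensates resist NaCl and glycerol, although untested doses might succeed.

**How should she prepare it?** She should titrate arginine alongside both additives at matched pH, about an hour after condensation. Arginine dissolves the condensates, but takes more after a day.

**When can she trust it?** Spun supernatants must contain Pat1 on a gel and bind RNA like never-condensed protein given identical additives. If only arginine achieves this, she should use the lowest effective dose in both affinity measurements.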